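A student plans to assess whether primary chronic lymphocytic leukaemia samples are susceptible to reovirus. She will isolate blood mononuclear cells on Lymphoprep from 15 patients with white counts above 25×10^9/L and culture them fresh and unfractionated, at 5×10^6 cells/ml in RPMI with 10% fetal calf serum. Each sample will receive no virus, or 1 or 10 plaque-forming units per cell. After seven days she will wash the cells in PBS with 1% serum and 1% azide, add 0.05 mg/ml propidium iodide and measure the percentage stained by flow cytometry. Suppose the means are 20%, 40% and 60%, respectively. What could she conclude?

A leukaemic cell taken from blood loses its tissue survival signals and becomes prone to apoptosis. Here, however, it is fresh, densely cultured and accompanied by monocytes that can support it. Spontaneous death could obscure a viral effect if most controls died, but 20% at seven days leaves ample room.

At harvest, the cell meets azide, which inhibits respiration, and then a generous dose of propidium iodide. Over the minutes before a prompt reading, an intact membrane should still exclude the dye. The controls undergo the same handling, so this is unlikely to produce a 40-point difference.

During the week, the cell also has normal neighbours. At these white counts, leukaemic cells should dominate the mononuclear fraction, so death confined to normal cells is unlikely to explain the increase. Virus-activated monocytes and natural killer cells could contribute to killing, but that affects the mechanism rather than whether the leukaemic cells die.

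She could conclude that these samples are, on average, susceptible to dose-dependent reovirus-induced death in culture, with 20 and 40 percentage points of excess death, or viability of 75% and 50% relative to controls. Attributing this specifically to viral replication and direct lysis would require further measurements.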